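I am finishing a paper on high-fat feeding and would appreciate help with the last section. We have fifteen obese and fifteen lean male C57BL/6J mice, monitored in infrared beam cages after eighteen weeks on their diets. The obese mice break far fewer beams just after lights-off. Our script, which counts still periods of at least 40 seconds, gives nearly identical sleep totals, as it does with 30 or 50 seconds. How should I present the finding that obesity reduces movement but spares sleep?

Keep the movement finding, but remove the claim that sleep is spared. Your pattern is just what beam scoring can produce when obese mice really are sleeping more. EEG typically reveals an additional one to two hours per day, particularly at night, and converting counts into sleep and wake can make that difference vanish. Thresholds of 20, 30, 40 and 50 seconds all share the failure, so their agreement does not strengthen your case.

I would proceed in this order.

1. **Rewrite the section around locomotion.** Compare per-mouse counts for each light phase and in two-hour bins. Add the sentence, "These measurements cannot establish whether sleep differed between groups."
2. **Obtain EEG/EMG if the paper needs a sleep result.** This is the step that settles the question. Lower counts cannot stand in for it, because diet need not change sleep and activity together. Consider telemetry plus video tracking to capture both, but do not score sleep from unvalidated video.
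3. **Confirm that the mice keep gaining normally.** Adding tethers to beam cages with little bedding and no nest can stall high-fat weight gain, possibly through stress.
4. **Validate before reusing the script.** Collect beams and EEG together, and subtract EEG sleep from script sleep for every mouse in each phase. Then subtract the lean group's mean bias from the obese group's. That is the error in your comparison, and it must be much smaller than the effect you expect. If you tune the threshold, test it in fresh animals.
5. **Account for any recent diet switch in the follow-up.** In that case, regress sleep and activity separately on both current weight and percentage weight change.

Please do not try to correct the existing totals. The evidence rests on separately housed groups and gives no per-animal error, while longer thresholds and other sensors remain untested.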